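Turn a wheat leaf over in a reflectance clip, and its water index may rise, although it has gained no water. The faces probably differ in structure or composition, which also affects infrared reflection. Any index with such a second input will flatter the specimens that have more of it.

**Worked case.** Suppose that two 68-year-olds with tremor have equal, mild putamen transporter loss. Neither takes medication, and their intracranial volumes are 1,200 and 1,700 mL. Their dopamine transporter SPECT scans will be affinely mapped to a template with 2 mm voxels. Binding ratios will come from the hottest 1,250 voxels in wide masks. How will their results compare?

Equal binding corresponds to the leaf's single water content, and head size to the face presented. The direction must come from anatomy: striatal volume increases only as intracranial volume^0.4. After mapping, the smaller head therefore has a striatum nearly a quarter larger than the other's. Its 1,250 voxels come from nearer the peak, so it will read higher and may pass as normal.

A leaf can be turned to a standard face, but for heads the sampling must adapt. Calculate each scan's native-to-template affine determinant, DET, and set the count to round(1250 × DET^0.6). The two ratios should move closer together. Judge them against normal limits recalculated with the same rule.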